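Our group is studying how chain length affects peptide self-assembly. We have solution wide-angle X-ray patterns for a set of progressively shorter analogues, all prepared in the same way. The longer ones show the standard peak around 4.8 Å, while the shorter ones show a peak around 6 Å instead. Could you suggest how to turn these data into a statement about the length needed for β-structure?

These patterns locate a change in packing, and β-structure may continue beyond it. Whether a strand reflection appears depends on the entire lattice. The 6 Å feature could even be sheets stacking more tightly than the textbook 8–12 Å, though evidence for this is limited and checking it requires aligned-sample diffraction.

Base the length requirement on infrared spectroscopy and cryo-electron microscopy. Strip out trifluoroacetate, dissolve in D₂O, and keep concentration, acidity, counterion and age unchanged. Count every analogue showing fibrils and a strong, narrow band around 1620 cm⁻¹ as sheet-forming.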